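Nerve ligation is used in the sea slug Aplysia to locate the cell bodies that supply peptide-containing axons. From the speed of transport, one expects peptide to collect at the tie by the next day. Staining can instead remain unaltered, and fade on the isolated side around the third day, probably through degeneration.

Disk screening for resistant bacterial subpopulations has a comparable weakness. The cleared area around meropenem is conventionally inspected at about 20 hours, but some survivors become visible only by 40. The biology is unrelated, yet in both methods an expectation formed on rapid events makes a tardy positive look negative.

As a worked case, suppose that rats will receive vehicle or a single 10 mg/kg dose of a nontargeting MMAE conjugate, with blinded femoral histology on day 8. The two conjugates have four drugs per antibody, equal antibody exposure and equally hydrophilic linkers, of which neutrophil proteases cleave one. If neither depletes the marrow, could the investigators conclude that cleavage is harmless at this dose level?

The inference depends on nothing having happened by a date suited to acute effects. At such a date, a process still under way and one that will never occur give the same reading. Full marrow on day 8 corresponds to the unaltered nerve and the empty zone, so the conclusion could understate toxicity and prompt needless escalation.

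Early depletion appears to be associated with hydrophobicity, whereas cleavage seems to injure the marrow cumulatively. This account is provisional, but it changes the remedy: the nerve and the plate can just be left longer, while the rats should go on being treated. Hold the dose at 10 mg/kg, and repeat it on days 8, 15 and 22. Replace the early necropsy with a blood sample, compare neutrophils and reticulocytes on days 22 and 29, and examine femur and sternum on day 29. Greater late depletion with the cleavable linker would implicate cleavage despite an uneventful first week.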